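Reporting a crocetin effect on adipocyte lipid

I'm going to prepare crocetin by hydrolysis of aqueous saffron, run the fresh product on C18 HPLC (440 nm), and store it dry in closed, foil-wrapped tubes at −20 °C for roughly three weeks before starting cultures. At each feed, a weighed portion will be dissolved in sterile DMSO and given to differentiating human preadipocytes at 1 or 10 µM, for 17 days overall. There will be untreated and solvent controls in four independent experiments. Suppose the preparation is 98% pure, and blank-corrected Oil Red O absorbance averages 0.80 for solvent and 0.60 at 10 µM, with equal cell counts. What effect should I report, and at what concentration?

Let's start with what reaches the cells. We measure purity on fresh material and use it from three to about five and a half weeks later, so could it have degraded? Crocetin is a polyene that can oxidize or isomerize, particularly with light, heat and time in solution. Here we keep it dry, dark and closed at −20 °C, and dissolve it afresh for each feed. Even a 5% loss would only turn 10 µM into 9.5 µM. We would need a substantial fraction to decompose before the stated dose became misleading, and that is unlikely under these conditions. The 98% purity likewise gives 9.8 µM, a negligible correction.

Next we can ask whether a coloured compound interferes with the stain. Crocetin absorbs mainly around 420–450 nm, whereas Oil Red O is usually read at about 490–520 nm, after the medium has been removed and the cells fixed and washed. Little crocetin should remain, and any that did would add absorbance, so it could not produce a fall of 0.20.

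Now we do the arithmetic against the solvent control, which accounts for the DMSO. We have (0.80 − 0.60)/0.80 = 0.25. Cell counts are equal, so the lower signal reflects less stained lipid per cell on average, although it doesn't tell us whether fewer cells differentiated or each adipocyte stored less.

We should report that crocetin at a nominal 10 µM, supplied at each feed over 17 days of differentiation, reduced lipid accumulation measured by Oil Red O by 25% relative to solvent, with no change in cell number. The 1 µM result should be reported separately from its own readings.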